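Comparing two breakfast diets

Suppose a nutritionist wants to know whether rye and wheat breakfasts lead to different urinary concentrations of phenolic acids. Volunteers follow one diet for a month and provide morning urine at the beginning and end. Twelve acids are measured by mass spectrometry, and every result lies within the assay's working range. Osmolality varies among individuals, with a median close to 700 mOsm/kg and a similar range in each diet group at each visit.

Correcting for osmolality can invent an effect when one group or visit has more dilute urine, because any signal that stays constant is then divided by a smaller number. In this example, dilution is comparable across diets and visits, so that source of bias is absent and the standard correction is appropriate. Divide each concentration in µmol/L by the sample's osmolality in mOsm/kg to obtain approximately µmol/mOsm. Take logarithms, then compare the final values between diets, adjusting for baseline and allowing for the twelve tests.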